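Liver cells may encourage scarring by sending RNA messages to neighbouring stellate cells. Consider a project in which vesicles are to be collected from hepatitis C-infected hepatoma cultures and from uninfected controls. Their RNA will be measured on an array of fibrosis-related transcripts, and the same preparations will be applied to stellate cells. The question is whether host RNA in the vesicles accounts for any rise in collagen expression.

Such preparations can collect virus alongside vesicles, confounding the response. In A549 medium containing one West Nile strain, 1 U/mL RNase A at 56°C for 30 minutes before precipitation makes viral RNA undetectable by endpoint RT-PCR, while heat alone does not. Hepatitis C RNA, however, is reported to travel within vesicles and might escape digestion. Host losses are also uncertain.

Compare heated and 37°C halves of one harvest under containment, both with RNase, using spike-in-normalised RT-qPCR. Keep the treatment if only the heated half lacks viral RNA and host RNAs match. Otherwise, try antibody or gradient separation.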